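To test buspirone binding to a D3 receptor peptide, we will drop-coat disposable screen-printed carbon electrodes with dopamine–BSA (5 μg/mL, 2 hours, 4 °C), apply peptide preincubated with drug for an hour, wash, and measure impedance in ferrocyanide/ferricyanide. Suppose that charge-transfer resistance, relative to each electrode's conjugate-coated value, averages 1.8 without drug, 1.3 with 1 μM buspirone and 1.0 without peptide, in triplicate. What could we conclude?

Charge-transfer resistance reports how easily the negatively charged redox couple exchanges electrons with the carbon. It rises when material blocks the surface or repels the probe, so it measures peptide capture indirectly. If buspirone did nothing to the peptide or electrode, both peptide conditions should read about 1.8. The value of 1.0 without peptide shows that incubation and washing alone leave the coating's resistance unchanged.

Differences between disposable, drop-coated electrodes could be substantial, but dividing by each electrode's own coated value removes most of the variation in area and starting resistance. Variation in capture capacity remains. To create the drop from 1.8 to 1.3, it would have to leave one group of three averaging nearly 30% below the other. Residual scatter of roughly 10% would not readily do that, and the individual ratios will show whether it is much larger.

Buspirone could also act on the surface itself. It is partly cationic and fairly hydrophobic, so it could adsorb to albumin or carbon and attract the probe, lowering resistance. However, enough would have to survive washing from a 1 μM solution to lower resistance by that same 30%, and an adsorbed organic layer would also tend to block transfer. This is the less likely explanation, and a buspirone-only electrode would check it directly.

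Finally, the peptide might raise resistance by sticking to albumin or exposed carbon. That would limit claims about dopamine recognition, but would not by itself explain why the drug suppresses the rise.

The likeliest reading is that buspirone binds the peptide and reduces its capture, removing about 60% of the peptide-dependent signal, from 0.8 to 0.3 above baseline. Resistance need not be linear in coverage, so this is neither an occupancy nor an affinity. A concentration series, with unconjugated BSA and an unrelated drug as controls, would establish potency and specificity, while binding to the intact receptor remains a separate question.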